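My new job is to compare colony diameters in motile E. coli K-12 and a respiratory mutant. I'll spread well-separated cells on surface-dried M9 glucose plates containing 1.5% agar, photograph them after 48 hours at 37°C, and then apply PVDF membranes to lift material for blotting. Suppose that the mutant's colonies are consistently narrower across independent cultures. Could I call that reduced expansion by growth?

There's a membrane in this plan, and I'm trusting a gel to prevent swimming. That trust fails when something comes between a restraint and its target. K-12 growing on top of PVDF can move despite hard agar underneath, making colonies so uneven that shape work calls for a ΔfliC parent. If that applied, a narrower colony might just mean less wandering.

But the cells would have to be on the filter while the colony formed. Mine meet it only after the photographs. Until then they sit directly on dried, hard minimal agar, where K-12 neither swims nor swarms.

The ordinary reading therefore holds. I'll use the existing strains, compare diameters at 48 hours, and report a consistent decrease as reduced growth-driven expansion on this medium.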